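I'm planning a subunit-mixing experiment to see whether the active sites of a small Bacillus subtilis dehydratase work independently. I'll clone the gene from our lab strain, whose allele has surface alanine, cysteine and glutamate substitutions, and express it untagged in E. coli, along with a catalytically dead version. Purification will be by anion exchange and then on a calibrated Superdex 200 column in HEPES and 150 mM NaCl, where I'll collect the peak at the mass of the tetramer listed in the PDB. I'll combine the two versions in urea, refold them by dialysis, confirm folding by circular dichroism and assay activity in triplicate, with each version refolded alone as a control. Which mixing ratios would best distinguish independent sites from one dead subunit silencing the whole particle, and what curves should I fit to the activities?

If x is the dead fraction, independent sites give a relative activity of 1 − x, while complete silencing gives (1 − x)^n for randomly assembled particles of n subunits. For a tetramer, the gap is widest near 37% dead, where the predictions are about 0.63 and 0.16.

Both the exponent and the random assembly are assumptions, though. The PDB tetramer may describe a different allele or a crystal packing arrangement, and surface substitutions can create or remove contacts between subunits. I can't say that yours do, but collecting only the expected peak could discard the main species, and elution position also depends on shape. Refolding then lets the protein assemble afresh, with low concentrations favoring smaller particles and high ones favoring larger assemblies or aggregates. Circular dichroism would look much the same for a folded dimer, tetramer or octamer.

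The more deceptive risk is that active subunits never have to share partners with dead ones. If urea leaves the oligomers intact, or each version prefers itself, you will get a straight line even with perfectly coupled sites. Your separately refolded controls cover activity lost in refolding, but cannot reveal this. Contaminating E. coli activity is a smaller concern because the dead preparation would expose it.

Use 0, 10, 20, 35, 50, 75 and 100% dead subunit at constant total protein, and normalize initial rates to the refolded active control. Before running the series, examine the two refolded controls and an unfractionated 1:1 refold by native mass spectrometry, as near the assay concentration as practical, to establish subunit number and hybrid formation. If the mutation's mass shift is too small to resolve, grow the dead version in nitrogen-15. Then fit (1 − x)^k, comparing k = 1 with k equal to the measured subunit number, and read a straight line as independence only if hybrids formed.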